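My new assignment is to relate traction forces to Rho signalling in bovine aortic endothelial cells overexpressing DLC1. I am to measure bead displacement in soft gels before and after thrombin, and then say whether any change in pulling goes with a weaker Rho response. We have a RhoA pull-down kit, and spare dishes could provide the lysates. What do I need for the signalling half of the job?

Above all, I need to watch Rho in expressing cells while thrombin arrives. In HUVECs, DLC1 overexpression blocks activation at the basal membrane even though the culture's pull-down still shows activation. Whether bovine aortic cells do the same is unknown, so I will run both assays.

I will put a little dT-2xrGBD into control, wild-type and GAP-dead R677E cells. TIRF cannot reach through my gels, so these must be parallel cultures on glass, a difference I will report. Frames will be 10 seconds apart, covering 3 minutes of baseline and 12 minutes of stimulation. I will track footprints, scale each trace to its own baseline and compare at 2 minutes, with vehicle and an inert membrane marker as controls. Matched dishes will be lysed at that time, after enrichment if many cells barely express DLC1.

DLC1 lowers resting traction in HUVECs, but this sensor cannot tell me about resting Rho. I will therefore analyse resting forces separately and compare only the thrombin-induced change in force with the sensor response.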